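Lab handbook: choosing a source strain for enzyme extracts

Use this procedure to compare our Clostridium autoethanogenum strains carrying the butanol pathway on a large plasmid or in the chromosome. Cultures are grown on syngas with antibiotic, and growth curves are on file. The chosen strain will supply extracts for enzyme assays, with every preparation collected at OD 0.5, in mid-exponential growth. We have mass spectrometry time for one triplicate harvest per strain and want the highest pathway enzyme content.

Enzyme abundance data come from cells lysed at one moment, so they reflect synthesis, breakdown and dilution up to that moment. An exponential sample can mislead when production continues into stationary phase, because strains may diverge and plasmid expression may fade despite selection. Our preparations end in mid-exponential growth, so later changes cannot affect them. Use the usual exponential harvest.

1. Grow three cultures per strain with matched antibiotic exposure and pH, because differences in either can bias the comparison.
2. Collect 50 mL at OD 0.5, so that the sample represents the cells used for extracts.
3. Chill, spin at 4,000 × g for 10 minutes at 4 °C, and freeze at −80 °C to limit protein breakdown.
4. Determine nanograms of each enzyme per microgram of soluble protein using peptide standards, which put all strains on one scale.
5. Add up each operon and the full pathway, since one weak operon can hide in a high total.
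6. Choose the strain with the highest total and no deficient operon, as it should give the richest complete extract.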